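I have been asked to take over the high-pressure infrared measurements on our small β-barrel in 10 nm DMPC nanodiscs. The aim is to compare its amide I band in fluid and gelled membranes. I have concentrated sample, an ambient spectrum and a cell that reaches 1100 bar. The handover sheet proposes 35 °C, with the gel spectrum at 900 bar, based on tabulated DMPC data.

Those tables omit the barrel, which can hold off gelation by about 600–650 bar however I detect it. My estimate becomes 60 × (35 − 25) + 650 = 1250 bar, beyond this cell. I will work at 25 °C instead, expecting roughly 600 bar.

That offset may not transfer to our protein, so I will track the lipid methylene stretching frequency every 100 bar in loaded and empty discs, assigning phases from the loaded inflection. Above it, simulations suggest that the barrel's two nearest lipid shells will still be largely disordered.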